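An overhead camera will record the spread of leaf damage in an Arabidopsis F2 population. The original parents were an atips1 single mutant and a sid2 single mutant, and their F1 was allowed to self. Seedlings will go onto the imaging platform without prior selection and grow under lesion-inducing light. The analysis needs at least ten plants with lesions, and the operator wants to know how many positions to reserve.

Each damaged plant arises through two events: it inherits a genotype, and that genotype produces lesions with some probability. With independent assortment, one quarter of the F2 is homozygous for atips1. Within that quarter, zero, one and two sid2 alleles occur in proportions 1:2:1. Calling their lesion probabilities a, b and c gives

p = (1/4)(a/4 + b/2 + c/4).

The heterozygote term carries the most weight. Taking a = 1 and c = 0, the label "recessive" suggests b = 1 and p = 3/16. Yet one sid2 allele can prevent atips1 lesions. Then b = 0, three quarters of the atips1 homozygotes look normal, and p falls threefold to 1/16.

Among N plants, the lesioned count is binomial. Keeping its mean two standard deviations above the target requires Np − 2√(Np(1−p)) ≥ 10, so reserve about 300 positions.

Only one allele combination supports b = 0. Before committing, estimate b by imaging genotyped atips1/atips1 sid2/+ plants beside age-matched atips1 controls under the platform's lights. Identify double mutants by genotyping both loci.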